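A solvent control in a coral toxicity test is meant to show that the solvent is harmless. Yet dimethylformamide can leave survival and colour normal while, for unknown reasons, making the coral expel its digestive threads.

Similarly, scalp recordings test whether cochlear-implant users encode fluctuating pulses. The brain's response to the start of shallow fluctuations is often missing, also for unknown reasons, although another signal tracks them. Both tests await one consequence that need not follow.

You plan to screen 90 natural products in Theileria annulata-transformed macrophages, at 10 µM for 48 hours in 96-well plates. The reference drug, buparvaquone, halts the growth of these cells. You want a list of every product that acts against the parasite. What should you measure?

Growth is the inviting choice, but it is an indirect consequence, and effects that stop short of it vanish.

| Real effect | Response demanded | False verdict |
|---|---|---|
| Coral stress | Bleaching or death | Harmless |
| Encoding | Change response | Not encoded |
| Parasite loss | Host arrest | Inactive |

A compound can deplete Theileria about as well as buparvaquone without slowing its host for days, so measure the parasite itself. Stain all wells with DAPI and for the parasite nuclear marker H3K18me1, including vehicle and 50 ng/mL buparvaquone. Score at least 50 cells per condition in three experiments. Calculate 1 − (treated/vehicle parasite nuclei per cell), and accept reductions beyond three standard deviations of vehicle, without requiring host inhibition.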